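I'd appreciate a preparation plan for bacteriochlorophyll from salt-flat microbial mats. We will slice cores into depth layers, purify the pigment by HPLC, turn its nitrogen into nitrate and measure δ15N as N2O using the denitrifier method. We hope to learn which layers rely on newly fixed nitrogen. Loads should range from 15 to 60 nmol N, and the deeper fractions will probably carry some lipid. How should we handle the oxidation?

Build the schedule around a 6 h UV pretreatment in dichloromethane, and use your first batch to find out where you can remove it.

UV is not a universal requirement. Without it, 0.05 M K2S2O8 in 0.5 M NaOH still converts close to all the nitrogen in pure vanadyl octaethylporphine. Whether that carries over to bacteriochlorophyll or to lipid-rich fractions remains open. If conversion varied with depth, it could create an isotope trend that you would read as ecology, and a clean standard would not reveal the problem.

1. Make one pool of surface pigment and another of deep pigment. Using your real material is the most important part of this plan.

2. From each pool, prepare replicate aliquots at both ends of your load range. Set acceptable differences in yield and δ15N now.

3. Irradiate half the aliquots of each kind for 6 h, keeping the others dark.

4. Prepare separate blanks for the two routes, beginning with collected HPLC eluent. Allow for approximately 0.13 nmol N from every mL of organic solvent, plus the oxidant's contribution.

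5. Remove all solvent under high-purity N2. Dissolve 1.35 g recrystallized K2S2O8 and 2.0 g NaOH in water to make 100 mL, and add the same volume to each vial.

6. Autoclave both routes together. The cycle used for bulk particles, 55 min at 120°C, is a place to begin.

7. Quantify nitrate, adjust the digests' pH to suit your denitrifier protocol, and measure δ15N.

8. Subtract each route's blank from its nitrate amount. Correct the isotope value as (Ntotal × δtotal − Nblank × δblank)/(Ntotal − Nblank).

Judge each pool and load separately. Wherever skipping the lamp lowers recovery or moves δ15N, keep the pretreatment. Switch to direct digestion only for the layers and loads that pass on both counts, and irradiate the rest.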